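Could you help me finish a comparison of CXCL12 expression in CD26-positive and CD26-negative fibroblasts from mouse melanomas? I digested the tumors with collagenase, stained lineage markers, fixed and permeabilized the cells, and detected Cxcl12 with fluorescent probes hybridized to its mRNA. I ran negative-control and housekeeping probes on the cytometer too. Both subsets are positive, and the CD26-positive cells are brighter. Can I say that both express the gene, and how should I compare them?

Yes, you can. Surface-bound chemokine can make cells look like producers when an antibody detects the protein after permeabilization. Your probes detect mRNA, so captured CXCL12 contributes nothing, and you need no surface-only stain.

Proceed with the ordinary analysis. Gate single cells, confirm that the housekeeping probe worked in both subsets, and set positivity using each subset's negative control. Calculate the percentage positive and background-subtracted median, then compare subsets paired within each mouse. If the difference holds across mice, report higher Cxcl12 expression in CD26-positive fibroblasts.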